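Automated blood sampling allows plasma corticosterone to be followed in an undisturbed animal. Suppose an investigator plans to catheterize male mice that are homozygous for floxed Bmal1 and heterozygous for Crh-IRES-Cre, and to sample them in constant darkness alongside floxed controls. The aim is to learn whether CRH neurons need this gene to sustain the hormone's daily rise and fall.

Investigators usually treat heterozygous Cre carriers as knockouts, but in these males one copy leaves BMAL1 in paraventricular CRH neurons. Finer sampling cannot correct that. Two copies remove the protein and blunt the corticosterone rhythm in darkness, as measured in feces. Because results differ between labs, co-stain CRH and BMAL1 in your own zero-, one- and two-copy floxed mice, at one circadian time, before placing catheters. Keep one copy if it deletes well. If only two do, use two, with homozygous Cre-only controls to reveal knock-in effects. Change strategy if those controls are abnormal or neither dose deletes.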